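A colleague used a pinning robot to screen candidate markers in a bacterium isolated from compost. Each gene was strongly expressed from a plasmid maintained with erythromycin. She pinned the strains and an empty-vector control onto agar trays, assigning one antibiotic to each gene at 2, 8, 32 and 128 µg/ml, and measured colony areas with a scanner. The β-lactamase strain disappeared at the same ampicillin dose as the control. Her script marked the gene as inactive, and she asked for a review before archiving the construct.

Every measurement behind the label "inactive" comes from ampicillin in agar. However precise the scanner is, it cannot tell her how the gene performs with a related drug or in liquid. A β-lactamase that gives no advantage on ampicillin plates can still allow selection on carbenicillin, or protect cells in broth.

She should keep the construct and add carbenicillin to the next run. Each drug needs its own titration, since doses do not carry over between analogues. Her fourfold spacing also needs tightening, because a usable range can be less than twofold wide. Trays at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml are a reasonable start, with both strains on every tray and a matching broth series in microplates.

The script should look for doses at which the control is fully inhibited and the marked strain grows. Where both vanish together, she should add steps just below. Pins deposit dense patches that can inflate apparent resistance, so any hit needs confirming with fresh transformants, a no-DNA control and a plasmid check.

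Meanwhile, the label should read "no window found on ampicillin agar; carbenicillin and broth untested."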